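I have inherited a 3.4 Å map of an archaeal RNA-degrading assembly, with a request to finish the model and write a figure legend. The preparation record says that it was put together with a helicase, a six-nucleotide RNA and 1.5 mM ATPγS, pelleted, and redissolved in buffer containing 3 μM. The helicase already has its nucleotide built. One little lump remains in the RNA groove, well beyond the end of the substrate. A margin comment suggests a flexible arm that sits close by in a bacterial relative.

Density appears wherever enough particles hold something in the same place, including things they picked up during preparation. These particles sat in millimolar ATPγS with part of an RNA groove bare, and a surface that grips bases and phosphates could keep a free nucleotide. So I should try ATPγS before that arm.

Does the 3 μM argue against it? If just 2% of the final volume came along with the pellet, I really have 3 + 0.02 × 1500 = 33 μM. I know neither the carryover nor the affinity, so I cannot dismiss it.

I'll use the helicase's nucleotide as my ruler. If the lump is much larger or runs into a chain, I'll go back to protein or RNA and see whether the arm is even conserved. If it matches, I'll fit ATPγS and look for a flat, stacked base with phosphates near lysine, arginine or magnesium. Then I'll refine it and rival additives against one half-map and judge them on the other.

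Should it survive, my legend will say "consistent with ATPγS, probably acquired during reconstitution at 1.5 mM" and offer no mechanism. If it is unclear, I'll build nothing. There is little evidence on such retention, so I'll also request grids made without the analog.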